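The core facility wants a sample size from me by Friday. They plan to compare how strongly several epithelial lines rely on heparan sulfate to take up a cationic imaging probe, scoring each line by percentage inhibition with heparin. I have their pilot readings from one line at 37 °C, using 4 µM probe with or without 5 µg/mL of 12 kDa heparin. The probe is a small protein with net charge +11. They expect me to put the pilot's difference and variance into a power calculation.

The pilot has nearly ten probe molecules per heparin chain, since 5/12 gives only 0.42 µM chains. From charge, I estimate that a chain holds 55/11, or five. Their effect size therefore may not measure competition.

At this loading, long chains can aggregate a protein and multiply its uptake, probably through endocytosis. They can also inhibit, or the two effects might offset each other. Extra replicates would just measure that mixture more precisely, and differences between lines might reflect their appetite for particles.

So Friday's answer will be a request for a small titration at 0, 2, 5, 10, 30 and 90 µg/mL. Sites match probe near 10 µg/mL and reach the threefold excess needed for a competition control near 30. Those estimates are rough, and labels or serum may shift the crossover, so they must use the real probe and medium.

If any dose boosts uptake, I will ask whether light scattering shows particles, whether it inhibits against a matched 4 °C control, and whether short fragments lose the boost. I will then calculate sample size at a dose safely within the inhibitory range.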